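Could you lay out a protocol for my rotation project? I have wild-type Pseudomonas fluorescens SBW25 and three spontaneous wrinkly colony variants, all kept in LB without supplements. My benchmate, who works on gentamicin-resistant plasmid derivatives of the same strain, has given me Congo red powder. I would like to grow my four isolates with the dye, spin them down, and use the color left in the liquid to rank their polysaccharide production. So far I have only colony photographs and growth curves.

Your plan will work with the standard procedure. It relies on dye leaving the liquid because it binds to the culture. That assumption can fail when plasmids are kept under gentamicin selection during the assay, because the antibiotic can precipitate Congo red and the precipitate is counted as bound. Your isolates grow in unsupplemented LB, so there is no gentamicin to remove and you can inoculate directly.

1. Start three overnight cultures of each isolate from separate colonies in your normal LB.

2. Make one batch of LB containing 40 µg/mL Congo red, enough for every dyed tube.

3. Inoculate equal volumes of this medium to an OD600 of 0.05. Wrinkly variants clump, so disperse the overnights well before measuring their density.

4. Set up a matching culture without dye for each overnight. These will reveal growth differences and any secreted material that absorbs at your measuring wavelength. Also fill three tubes with dye medium and leave them sterile.

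5. Incubate all the tubes side by side without shaking. Two days at 28 °C is a reasonable starting point.

6. Break up the surface mats, transfer samples to microcentrifuge tubes, and spin at 14,000 × g for five minutes.

7. Measure each supernatant at 490 nm, using plain LB as the blank.

8. Work out percent bound as 100 × [1 − (S − B)/C], where S is the dyed culture's reading, B is its undyed partner's reading, and C is the mean for the sterile dye tubes.

9. If the isolates grew to different extents, divide by a measure of biomass, such as total protein in the undyed cultures.

Rank the isolates by their mean values and show the spread among replicates. Describe the result as an estimate of polysaccharide production, since Congo red can also bind some proteins.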